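To learn whether a protein needs a cofactor to bind chromosomes, you can destroy the cofactor and measure binding again. But removing the cofactors CBP and p300 can boost the protein's production from an introduced gene. The surplus possibly conceals a weaker grip.

Or take bacteria engineered to make an easily measured enzyme whenever a stress gene turns on. Add oxidants and you can underestimate the response, probably because they also damage that enzyme or slow its manufacture. In each case, the intervention tampers with the gauge.

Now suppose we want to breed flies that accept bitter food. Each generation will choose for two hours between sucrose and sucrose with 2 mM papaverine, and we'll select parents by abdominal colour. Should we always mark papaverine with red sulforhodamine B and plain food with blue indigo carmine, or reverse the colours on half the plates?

Our gauge is dye, and papaverine reaches it as those treatments reach their proteins. How it acts is unknown, but it makes indigo carmine less visible over time. On reversed plates, willing eaters could look unfed or purely red. We'd exaggerate avoidance, underestimate feeding, and discard the very parents we want.

Here we need neither matched protein levels nor a new assay, just the fixed arrangement. Put 0.5 mg/mL sulforhodamine B with papaverine and 0.25 mg/mL indigo carmine in plain sucrose on every selection plate. Alternate only positions, and track dye preference each generation on sucrose-only plates.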